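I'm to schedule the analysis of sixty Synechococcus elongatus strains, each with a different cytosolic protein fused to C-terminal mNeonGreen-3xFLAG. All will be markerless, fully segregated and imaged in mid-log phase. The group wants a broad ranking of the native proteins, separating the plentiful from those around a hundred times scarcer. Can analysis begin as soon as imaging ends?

I'd be using labelled proteins to speak for unlabelled ones, and a label can alter the amount it reports. With this organism and tag, levels tend to drop by about half, so copies per cell read straight from fluorescence would come out low.

For that to mislead us, though, we would need an absolute number or a fine distinction between neighbours. We want only a coarse order. A shared proportional loss leaves order untouched, and even halving one protein while sparing another can't close a hundredfold gap.

So analysis can start straight after imaging. I'll subtract background and autofluorescence, rank the strains by mean signal, and report the broad groups without correction.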